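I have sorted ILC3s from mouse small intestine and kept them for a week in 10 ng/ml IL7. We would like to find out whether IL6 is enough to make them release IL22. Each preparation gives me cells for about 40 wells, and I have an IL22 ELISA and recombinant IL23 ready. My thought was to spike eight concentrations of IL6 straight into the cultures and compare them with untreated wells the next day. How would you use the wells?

Wash out the IL7 and restore it to only half the wells, even though that costs you IL6 doses. IL7 may boost the IL6 response while leaving untreated wells quiet, so your comparison could make a weak inducer look sufficient. That has been seen in one lymphoma line and needs testing in ILC3s.

Prepare stimuli in IL7-free medium. At both zero and 10 ng/ml IL7, run quadruplicates of vehicle, IL6 at 1, 10 and 50 ng/ml, and IL23 at 10 ng/ml. That fills 40 wells. The low doses matter because saturation conceals synergy.

At 24 hours, measure IL22 and count live cells in every well. Calculate A = IL6 alone − vehicle and B = both cytokines − IL7 alone. A addresses sufficiency, and a positive B − A across preparations indicates synergy.

Repeat this per live cell, and confirm that deprived cells still answer IL23. If they fail, use the lowest IL7 dose that sustains them and call the response conditional on IL7. Remember that washing may leave priming intact, and enhancement might take 48 hours.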